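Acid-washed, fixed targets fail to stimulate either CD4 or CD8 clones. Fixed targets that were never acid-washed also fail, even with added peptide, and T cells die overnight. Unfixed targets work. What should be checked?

Check first for fixative carrying over into the coculture. Targets that had merely lost their ability to present would leave the T cells alive, so overnight death points to residual aldehyde. The acid wash cannot be the main cause, because targets fail without it.

The quickest test is to incubate fixed targets in medium for a few hours, then add that supernatant to T cells with unfixed, peptide-pulsed targets. Death or loss of response shows that something toxic is leaching out. Also mix fixed targets directly into a working coculture, which reveals toxicity that stays with the cells.

For the next batch, wash the cells free of serum and fix in 0.5 to 1% methanol-free paraformaldehyde for 10 minutes at room temperature, or 0.05% glutaraldehyde for 30 to 60 seconds. Quench with 0.1 to 0.2 M glycine or lysine at neutral pH for 10 minutes, then wash three or four times in large volumes, changing tubes once. Leave the cells in complete medium at 37°C for at least an hour and wash again before plating.

Check the reagents too. Confirm the dilution, remembering that neat formalin is about 37% formaldehyde and usually contains methanol, and make sure no buffer contains azide or saponin, as staining and permeabilisation buffers often do. Keep fixative off any plate holding live cells, since vapour reaches neighbouring wells.

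If the T cells now survive but still don't respond, suspect overfixation. Titrate paraformaldehyde from 0.1 to 1%, compare peptide pulsing before and after fixation, and recount the targets, as washing losses can be large. Expect somewhat weaker responses than with live cells. Reintroduce the acid wash only once this works, neutralising it fully before fixing and including a peptide add-back control.

If fixation remains troublesome, irradiated targets will do when you only need to stop growth. They continue processing antigen, so for time courses use live targets in a short, four-hour assay.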